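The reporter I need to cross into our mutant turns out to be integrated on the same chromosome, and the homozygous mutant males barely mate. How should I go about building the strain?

Use reporter males, so the mutant never has to mate as a male, and then screen for a recombinant. Get males by heat shocking reporter L4s at 30°C for about five hours, or by crossing to N2 males. Cross them to mutant hermaphrodites, pick fluorescent F1 hermaphrodites, and let them self.

If the mutant has a visible recessive phenotype, look for F2s that are both mutant and fluorescent, since these carry a recombinant chromosome. Among mutant F2s, the fluorescent fraction is roughly twice the recombination frequency, so about 10% at 5 cM or 2% at 1 cM. Single several, find descendants whose progeny are all fluorescent, and confirm the allele by PCR or sequencing.

If there is no easy phenotype, single the brightest F2s, keep those with entirely fluorescent broods, and genotype for the mutation. Carriers are recombinants, and one more selfing gives the double homozygote. Keep two independent lines and check that reporter brightness matches the parent.

If a few hundred informative F2s give nothing, the loci are very close or the integration suppresses recombination. At that point I'd recreate the mutation by CRISPR in the reporter strain, which keeps expression comparable with your controls, or use an insertion on another chromosome.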